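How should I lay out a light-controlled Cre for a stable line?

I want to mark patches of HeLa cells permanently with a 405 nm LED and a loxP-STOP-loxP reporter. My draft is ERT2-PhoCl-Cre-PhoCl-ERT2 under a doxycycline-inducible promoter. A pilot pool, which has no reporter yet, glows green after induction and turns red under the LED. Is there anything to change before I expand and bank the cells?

Best answer: That red signal appears when violet light breaks the PhoCl backbone at its chromophore. It cannot tell you whether active Cre was freed, and your layout can change colour in stable, inducible cells without recombining anything. One possible reason is that both sites must separate on the same molecule. The evidence is limited and the cause unsettled, so check reporter switching before banking.

I would rebuild it as Cre-PhoCl-ERT2-linker-ERT2. Keep Cre full length, leave its N-terminus free, and use about seven glycine and serine residues for the linker. One cut then removes both cytoplasmic anchors. Keep the second ERT2, since a lone copy leaks heavily.

Some background will persist, so keep expression low and brief. Sort dim and bright green cells before introducing the reporter. Try 2-10 nM doxycycline for 24 hours, wash, and promptly give three 30-second exposures at 0.5 mW/mm², four hours apart. Five to six days later, count switched cells alongside untreated, light-only and doxycycline-only controls. Bank the population that best separates light from dark while marking enough cells.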